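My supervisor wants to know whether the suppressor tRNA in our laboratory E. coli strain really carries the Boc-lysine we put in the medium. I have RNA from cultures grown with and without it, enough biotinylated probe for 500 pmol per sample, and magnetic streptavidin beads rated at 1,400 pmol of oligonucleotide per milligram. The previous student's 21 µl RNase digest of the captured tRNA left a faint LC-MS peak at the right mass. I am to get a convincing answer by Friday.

First comes the arithmetic: 1.25 × 500 ÷ 1,400 gives about 0.45 mg of beads to cover my probe. Rounding up to a milligram feels harmless, yet it could leave me with only a third to a half of the signal. Capture would barely improve, and less product may emerge from a crowded digest.

I will go after a bigger peak by taking RNA from 250 to 500 µg. That should help substantially, though I should not count on a full doubling.

Little is known about how widely the bead effect holds. My first run will therefore divide one preparation among nine tubes, three each at about 0.23, 0.45 and 0.9 mg. Both cultures then get the lightest pellet that performs about as well as the best, with equal RNA.

For each sample, I will add the 2′ and 3′ peaks, divide by the internal standard area and scale by total supernatant over aliquot volume. I will believe the assignment if the product depends on Boc-lysine feeding and disappears without RNase or with an unrelated probe.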